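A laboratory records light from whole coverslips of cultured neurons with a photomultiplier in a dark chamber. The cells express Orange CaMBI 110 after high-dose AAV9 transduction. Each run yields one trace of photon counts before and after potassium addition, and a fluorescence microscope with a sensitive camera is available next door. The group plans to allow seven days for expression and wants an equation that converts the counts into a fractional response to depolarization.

A simple ratio taken on day 7 could mistake sensor failure for weak calcium entry. Excess Orange CaMBI 110 forms puncta, and affected cells keep fluorescing but give little bioluminescence and no response.

Suppose a fraction f of N cells is punctate. Diffuse cells each emit a at rest and a(1 + r) when stimulated, while punctate cells emit a small amount q throughout. Resting light is N[(1 − f)a + fq], and stimulation adds N(1 − f)ar. Dividing gives

R = r(1 − f)a / [(1 − f)a + fq].

Waiting may raise a, but it also raises f. As f approaches one, most light disappears and R falls toward zero. The procedure must therefore keep f small.

1. Target day 4, since f can be large by day 5, and stagger transductions for backups. These dates are weakly established, so estimate f daily by high-magnification fluorescence from day 3.
2. Record when fluorescence is diffuse and a sister coverslip brightens with potassium. If counts are low, allow another day only for faint, diffuse cells. Replace punctate cultures, recording earlier or using less virus.
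3. Exclude by appearance before examining responses, and report the fraction excluded. With a photomultiplier, this means rejecting whole coverslips.
4. Collect unfiltered light with 100 µM furimazine, then depolarize with about 30 mM final potassium. For single-cell confirmation, use a high-aperture 40× objective, 2×2 binning and 2-second exposures.
5. Account for substrate consumption in short runs by fitting unstimulated points to B(t) = (B₀ − P)exp(−kt) + P. Here B₀ is initial light, k the decay rate and P the plateau. For background-subtracted counts L, calculate R(t) = L(t)/B(t) − 1.
6. Check that a calcium-insensitive luciferase barely changes. Expect modest sensor responses, as its full span is roughly threefold.

If late recording is unavoidable, consider BRIC with diphenylterazine.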